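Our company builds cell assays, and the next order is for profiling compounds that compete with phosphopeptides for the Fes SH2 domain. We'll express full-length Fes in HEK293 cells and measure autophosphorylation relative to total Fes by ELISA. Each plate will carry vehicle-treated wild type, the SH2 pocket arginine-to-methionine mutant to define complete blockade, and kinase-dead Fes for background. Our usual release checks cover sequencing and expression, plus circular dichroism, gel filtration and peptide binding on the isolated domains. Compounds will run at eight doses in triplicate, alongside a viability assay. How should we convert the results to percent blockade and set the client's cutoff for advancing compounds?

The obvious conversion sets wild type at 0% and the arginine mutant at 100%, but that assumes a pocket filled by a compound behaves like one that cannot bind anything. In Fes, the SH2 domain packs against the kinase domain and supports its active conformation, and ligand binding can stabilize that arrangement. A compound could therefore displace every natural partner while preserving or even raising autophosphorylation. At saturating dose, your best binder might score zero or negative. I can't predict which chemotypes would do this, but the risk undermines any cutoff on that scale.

The control deserves the same scrutiny: does the mutation remove only binding? Because this domain also supports the kinase, replacing its arginine might disturb that contact and lower activity by a second route. An isolated domain could look folded by circular dichroism and gel filtration despite such a local change. I can't tell whether that happens, but if so, even complete displacement could fall short of the mutant.

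I would therefore take percent blockade from competition in your wild-type peptide-binding assay, calculated as 100 × (vehicle − compound)/(vehicle − floor), with excess unlabeled phosphopeptide defining the floor. Provisionally advance nontoxic compounds giving dose-dependent displacement of 50% by 10 µM, which also keeps binders that activate Fes. Report the ELISA as signed percent change from wild type after subtracting kinase-dead background.

Before describing the mutant to the client as a binding control, compare ligand-free ¹H-¹⁵N HSQC spectra of both domains under matched conditions. Shifts reaching the kinase-facing residues would mark it as potentially confounded.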